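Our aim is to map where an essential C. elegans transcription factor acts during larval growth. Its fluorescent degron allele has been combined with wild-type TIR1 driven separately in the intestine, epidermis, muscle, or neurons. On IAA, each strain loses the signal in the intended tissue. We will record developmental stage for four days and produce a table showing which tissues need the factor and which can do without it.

Each tissue's entry will be based on IAA and K-NAA, given separately at 4 mM. Local signal loss is insufficient grounds for using just one, because the two can clear a reporter similarly yet differ in whether or when larvae arrest. Ethanol-matched plates will control for IAA, and standard plates for K-NAA, with each driver-only strain treated identically. A tissue will be marked as needing the factor if either treatment reproducibly halts growth and controls remain healthy. Negative entries will stay provisional until both treatments show protein removal without developmental defects.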